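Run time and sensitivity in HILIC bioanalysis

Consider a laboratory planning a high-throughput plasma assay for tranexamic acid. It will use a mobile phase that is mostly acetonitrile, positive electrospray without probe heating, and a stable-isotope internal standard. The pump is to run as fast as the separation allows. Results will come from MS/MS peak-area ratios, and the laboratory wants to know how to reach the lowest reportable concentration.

Pump speed affects which ion carries the signal. In this type of assay, tranexamic acid is detected chiefly as [M+ACN+H]⁺, and faster flow makes [M+H]⁺ a still smaller fraction. A rapid method built on the protonated molecule discards most of the available response.

Ordinary tuning does not reverse this. More drying gas and a hotter desolvation line leave the adduct dominant. Cutting acetonitrile to 50% brings [M+H]⁺ to only about a third of the adduct and sacrifices HILIC retention.

Instead, chromatograph a standard at the planned flow and acquire full spectra. Overlay the traces for m/z 158 and for the adduct, 41 units higher. This check also belongs in work on other amines or sources, where the outcome is not established.

A weak or missing adduct peak means that [M+H]⁺ can stay. A strong one is a candidate precursor, since the adduct quantifies the drug in plasma when referenced to the isotope standard's own adduct. In that case, test both precursors together on low plasma spikes, and let accuracy, precision and signal-to-noise at the required limit decide.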